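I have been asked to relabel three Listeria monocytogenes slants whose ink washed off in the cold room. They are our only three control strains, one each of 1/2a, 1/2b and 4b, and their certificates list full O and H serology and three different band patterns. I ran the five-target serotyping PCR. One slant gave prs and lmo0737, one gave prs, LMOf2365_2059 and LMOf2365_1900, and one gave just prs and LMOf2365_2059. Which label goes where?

The last pattern would give me pause in an unknown isolate, especially from water. It also comes from a 4b clone lacking LMOf2365_1900 and from 1/2a strains that lost lmo0737 and gained LMOf2365_2059, so I would need sequencing or full serology. Here, though, the only candidates are three strains whose antigens and bands are already on record. No unfamiliar clone is among them, and each expected pattern appears once. I will read the gel as usual and label the slants 1/2a, 4b and 1/2b, in that order.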